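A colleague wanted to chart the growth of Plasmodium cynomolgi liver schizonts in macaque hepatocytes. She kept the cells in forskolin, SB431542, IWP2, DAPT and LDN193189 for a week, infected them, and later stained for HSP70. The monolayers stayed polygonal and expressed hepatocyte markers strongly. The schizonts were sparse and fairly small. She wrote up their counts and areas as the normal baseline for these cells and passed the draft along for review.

Such counts and areas arise from parasites growing in cells whose state the medium has shaped, so her baseline may reflect her recipe. For P. falciparum, these five compounds together maintain differentiation but support schizonts poorly, although three help separately. Neither good markers nor good ingredients vouch for a blend.

Whether her species behaves likewise needs checking. She should compare serum-free Williams' E plus B27 with each additive alone, holding donor and sporozoite batch constant, and select on schizont number and area. The cocktail stays only if it surpasses both that base and the best lone additive.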